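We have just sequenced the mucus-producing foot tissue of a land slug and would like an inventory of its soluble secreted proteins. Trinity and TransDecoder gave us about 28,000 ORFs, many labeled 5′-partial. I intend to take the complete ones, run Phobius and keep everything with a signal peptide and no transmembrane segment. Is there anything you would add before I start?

That inventory would come out too short, with some secreted proteins misfiled as membrane proteins. TransDecoder can add residues ahead of the true start, even in "complete" ORFs, and Phobius may then mistake the displaced signal peptide for a helix. You would also lose whole proteins contained in 5′-partial ORFs.

Run Phobius on everything, then collect proteins that have no signal peptide but a helix starting within about 70 residues. Trim each so that it begins at the nearest methionine upstream of the helix, noting the change, or mark it unresolved if there is none. Run Phobius again and accept only trims that produce a signal peptide. Merge these with your original positives before removing anything with a remaining helix.

The cutoff has not been validated, so relax it if rescues are frequent near residue 70. Keep rescues flagged, because trimmed membrane anchors can fool the predictor. Check that homologs start nearby and do not share the removed segment, and confirm cleavage with a second tool.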